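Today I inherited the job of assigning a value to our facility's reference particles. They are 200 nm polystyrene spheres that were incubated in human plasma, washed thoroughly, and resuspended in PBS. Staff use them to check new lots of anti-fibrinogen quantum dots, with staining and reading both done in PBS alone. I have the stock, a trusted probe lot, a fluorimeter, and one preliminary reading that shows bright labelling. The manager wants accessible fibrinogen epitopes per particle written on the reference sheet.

A hasty count would overstate accessibility if I measured it in buffer and someone applied it in concentrated plasma. At 50% plasma, the error can be ten- to twentyfold even after the free target is depleted, probably because loosely associated proteins obstruct the probe.

Does that apply here? Plasma was only used to make the coating. Washing removed the free and loosely held proteins, and the lot checks take place in PBS alone. The buffer count is therefore the quantity that staff need, and I can use our normal stain-and-wash assay.

1. I will dispense equal amounts of particles into PBS in triplicate. A parallel series will receive dots carrying an irrelevant antibody, to measure nonspecific sticking.
2. I will add increasing concentrations of the trusted probe and agitate for an hour at 37 °C. One bright reading cannot tell me whether the sites were saturated.
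3. I will pellet and wash the particles until the supernatant fluorescence reaches background, since the fluorimeter also sees unbound dots.
4. I will measure the recovered particle concentration, so that losses during washing do not lower the count.
5. I will read the samples against standards from the same dot batch, subtract the nonspecific signal, and divide dot concentration by particle concentration.
6. I will fit dots per particle, B, to B = Bmax·cʰ/(Kʰ + cʰ). Here c is probe concentration, K is its half-saturating value, and h is the Hill slope. If the points have not levelled off, I will extend the titration.

With roughly one antibody on each dot, Bmax estimates the accessible epitopes. I will enter it on the sheet as an approximate mean in PBS, together with the spread between replicates.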